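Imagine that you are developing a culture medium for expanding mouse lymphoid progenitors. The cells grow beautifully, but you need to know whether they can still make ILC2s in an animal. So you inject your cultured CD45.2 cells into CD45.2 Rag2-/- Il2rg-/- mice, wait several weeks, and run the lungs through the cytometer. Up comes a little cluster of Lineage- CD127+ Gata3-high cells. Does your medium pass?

A mouse sold as ILC-deficient can still have ILC-like cells of its own in the lung. They are few and immature, they are Lineage- CD127+, and some stain brightly for Gata3. So your cultured cells might all have died, and you could still be looking at that cluster. With CD45.2 on both sides, how would you know?

You would ask for two things those host cells don't have, namely ST2 and CD25. Take your Gata3-high, RORγt-negative events and plot one marker against the other. Then put two controls beside that plot, conditioned and stained the same way. Mice given nothing should leave the double-positive corner virtually bare. Mice given fresh wild-type marrow should fill it. Please run that first control yourselves, because some groups see the residual cells and others don't.

Your medium passes when the double-positive cells rise clearly above that baseline, in cells per lung as well as in percentage. If all you have is Gata3, you have no answer yet. Next time, start the culture from a reporter mouse, and you can see where the cells came from.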